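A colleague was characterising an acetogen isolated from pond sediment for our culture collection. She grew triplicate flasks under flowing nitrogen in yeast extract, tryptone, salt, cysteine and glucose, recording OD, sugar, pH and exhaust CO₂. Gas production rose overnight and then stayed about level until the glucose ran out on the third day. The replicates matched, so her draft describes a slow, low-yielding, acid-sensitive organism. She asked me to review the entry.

The entry may describe her broth more than her isolate. A culture limited only by sugar normally speeds up until it runs out. A prolonged level rate with glucose present suggests another constraint, and neither matching replicates nor eventual sugar exhaustion excludes one.

Iron is the first candidate, because acetogens need plenty and her recipe adds none. In the similar medium YTF, *Clostridium ljungdahlii* loses over a third of its biomass and takes about twice as long unless given roughly 20 µM iron(II). That guidance rests on one strain and little replication, so her isolate needs its own test.

1. She should plot CO₂ rate alongside glucose and mark where the plateau starts.
2. She should run a glucose-free control, avoiding carryover from the inoculum. Any early peak that also appears there comes from the complex ingredients.
3. She should double yeast extract and tryptone, separately and together. A delayed plateau suggests that they supply the scarce nutrient.
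4. Most importantly, she should add candidate nutrients singly to flasks from one preculture, beginning with 20 µM iron(II). Comparing sulfate and chloride salts at equal iron concentration excludes the counter-ion. If no nutrient helps, she should test pH and product inhibition.
5. If iron works, she should add 0, 5, 10 and 20 µM and fit cumulative CO₂ at plateau onset as a + b × added concentration. Flasks without a plateau provide only lower bounds. The broth supplies approximately a/b, and the supplement needed is (expected total CO₂ − a)/b, with the total appropriate to her isolate and sugar concentration.
6. At that dose, she should confirm that the rate increases until glucose is exhausted, then measure yield and duration again.

The entry should give those values with the iron concentration and ingredient lots. It should call the isolate acid-sensitive only if a direct test supports that.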